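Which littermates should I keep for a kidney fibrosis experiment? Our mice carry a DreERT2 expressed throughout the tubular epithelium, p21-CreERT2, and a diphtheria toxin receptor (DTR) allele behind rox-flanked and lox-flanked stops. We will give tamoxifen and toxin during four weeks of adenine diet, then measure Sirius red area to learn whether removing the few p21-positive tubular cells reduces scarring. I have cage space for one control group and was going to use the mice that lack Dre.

Keep the littermates with tubular Dre and DTR but no Cre, and give them identical tamoxifen, toxin and diet.

Dre removes its stop throughout the tubules, leaving that whole population protected by one cassette. Slight read-through could make enough receptor for repeated toxin doses to kill cells and cause scarring. Mice lacking Dre escape this damage, so comparing against them could shrink a real benefit or make neutral ablation look harmful.

Unwanted killing is roughly population size × fraction recombined × probability of lethal leak. Without leak measurements, control for the largest population first.

The evidence for this artifact is limited and comes from liver, and leak is only the proposed cause. Check your own line by running the full schedule in Dre-plus-DTR mice on normal chow, with and without toxin. Measure kidney injury markers, cell death and collagen, since absent reporter fluorescence cannot exclude leak. Then choose the shortest course that depletes your target with little background damage, and report that your control leaves the p21-CreERT2 allele and Cre activity unmatched.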